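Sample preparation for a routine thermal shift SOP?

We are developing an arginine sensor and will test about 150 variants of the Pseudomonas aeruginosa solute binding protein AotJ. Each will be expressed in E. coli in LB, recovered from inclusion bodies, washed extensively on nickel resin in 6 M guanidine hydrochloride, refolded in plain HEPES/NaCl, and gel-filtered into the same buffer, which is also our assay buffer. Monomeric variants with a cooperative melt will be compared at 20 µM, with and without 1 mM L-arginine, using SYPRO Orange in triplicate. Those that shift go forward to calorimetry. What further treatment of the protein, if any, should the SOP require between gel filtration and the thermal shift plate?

The plate will give me a difference in melting temperature with and without added arginine, and I want to read that as binding. For that to hold, the protein in the reference wells must be essentially empty. Solute binding proteins often carry ligand through purification, and E. coli grown in LB offers plenty of arginine. A preloaded variant would already be stabilised and could show a reduced shift, making a tight binder look poor.

But I have to ask whether any arginine could survive this particular route. The protein comes from inclusion bodies and is washed extensively while held on nickel resin in 6 M guanidine. With the binding pocket unfolded, nothing retains the amino acid, so it washes away. That is already the treatment I would choose to strip a binding protein. Arginine is a common refolding additive and could return at that stage, but this buffer contains only HEPES and salt. Further dialysis or another unfolding cycle has nothing left to remove.

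Residual guanidinium deserves a thought, because it resembles the arginine side chain and can lower stability. So do imidazole and leached nickel. All are small, however, and gel filtration after refolding separates them from the protein. It also puts every variant into the assay buffer, so I have no mismatch to correct.

Misfolding could give high dye fluorescence or an uninterpretable curve, but requiring a monomer with a cooperative melt handles most of that. At 1 mM, arginine is in fiftyfold excess over protein, yet far below the concentrations at which it acts as a general solvent additive. Shift size will not rank affinities exactly, but calorimetry follows for that purpose.

The SOP should require no further treatment. Dilute the gel-filtered monomer to 20 µM in the same buffer and run the plate as planned. I am confident that the denaturing wash and ligand-free refolding already provide the empty protein this comparison needs.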